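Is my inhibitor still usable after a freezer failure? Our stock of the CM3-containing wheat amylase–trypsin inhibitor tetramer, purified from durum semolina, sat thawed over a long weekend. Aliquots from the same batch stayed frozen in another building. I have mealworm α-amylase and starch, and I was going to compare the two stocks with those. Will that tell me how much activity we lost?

Yes, go ahead. The choice of enzyme becomes a problem with recombinant CM3 expressed alone, which can lack amylase and trypsin inhibition from the outset. Yours is the native tetramer from semolina, and insect amylase is an established target for it.

Run both stocks as dilution series on one plate, keeping enzyme, starch, buffer and preincubation time identical. Include uninhibited and enzyme-free wells. Determine the concentration of each stock that halves starch breakdown, divide the frozen stock's value by the thawed stock's, and multiply by 100. That is the percentage retained.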